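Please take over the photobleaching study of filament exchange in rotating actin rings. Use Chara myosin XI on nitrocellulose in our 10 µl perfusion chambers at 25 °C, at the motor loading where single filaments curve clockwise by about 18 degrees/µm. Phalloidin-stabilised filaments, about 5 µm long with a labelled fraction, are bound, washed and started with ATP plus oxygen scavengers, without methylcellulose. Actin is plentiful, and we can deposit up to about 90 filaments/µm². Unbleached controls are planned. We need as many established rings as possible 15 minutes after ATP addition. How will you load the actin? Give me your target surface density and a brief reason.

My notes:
A curvature of 18 degrees per micrometre gives a radius near 3.2 µm and a circumference of 20 µm, about four filament lengths. Rings need frequent encounters to gather filaments onto shared tracks, which tempts me to load everything possible. Yet at roughly 8 nm wide, 25 filaments/µm² already amounts to a full layer. Ninety would mean several layers, risking entanglement or broad streams instead of separate rings.

Without methylcellulose, some filaments will leave once they start moving, and washing removes the reserve. Still, 25/µm² supplies about a thousand filaments to each ring-sized patch, so I could lose half and have plenty. Phalloidin makes depolymerisation a minor concern over fifteen minutes.

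The fuel is less comfortable. Chara myosin XI can hydrolyse hundreds of ATP molecules per second when actin is available, and a dense carpet puts actin within reach of nearly every motor. Assuming a chamber 100 µm deep, I have about 100 mm² of coated floor. With an illustrative 500 active heads/µm², each turning over 400 times a second, consumption approaches 2 nmol per minute. Ten microlitres of 2 mM ATP contains just 20 nmol. Those inputs are guesses, but they put exhaustion on the same timescale as our observation, with ADP accumulating along the way. Rings could stall before maturing, and poor recovery after bleaching would then resemble slow exchange. Unbleached controls would stall too. Cutting actin enough to spare the ATP might sacrifice the encounters I need, so replenishing it chemically makes more sense, particularly as fresh perfusion could disturb the rings.

I will bind actin to about 25 filaments/µm², wash gently, and start with phosphoenolpyruvate and ample pyruvate kinase added to the ATP and scavenger mixture, allowing about 10 mM substrate. My reason is that one layer offers abundant material without heavy piling, while regeneration keeps it moving through minute fifteen. I am fairly sure depletion is worth preventing, and less sure that this density is the exact optimum.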